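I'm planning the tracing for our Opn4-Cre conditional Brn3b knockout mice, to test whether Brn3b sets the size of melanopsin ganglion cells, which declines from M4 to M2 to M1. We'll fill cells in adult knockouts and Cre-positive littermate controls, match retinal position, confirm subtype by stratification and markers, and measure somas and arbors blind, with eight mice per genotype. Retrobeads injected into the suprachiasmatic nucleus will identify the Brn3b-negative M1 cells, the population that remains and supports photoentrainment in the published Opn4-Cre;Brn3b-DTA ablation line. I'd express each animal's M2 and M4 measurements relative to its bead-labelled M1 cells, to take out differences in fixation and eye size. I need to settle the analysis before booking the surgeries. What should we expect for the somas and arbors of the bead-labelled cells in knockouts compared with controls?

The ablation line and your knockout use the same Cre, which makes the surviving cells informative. But does survival show that they have no Brn3b? It shows only that the locus made too little toxin to kill them. Expression can vary continuously, and the level needed to kill a cell need not match the level needed to influence its growth. The survivors could therefore use a small amount of Brn3b, which your knockout would remove.

Your own hypothesis gives the direction. If less Brn3b makes a smaller cell, nothing says that normal M1 size is the floor. I would plan for the bead-labelled cells to have smaller somas and smaller, probably simpler arbors in knockouts, though I can't say by how much. That risk makes them a poor denominator, because shrinkage in the reference would understate the M2 and M4 effect, and equal proportional shrinkage would erase it.

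Analyse absolute sizes by subtype, with mouse as the unit of replication, and treat the labelled M1 cells as another outcome. Process littermates together to control fixation, and use sensitive in situ hybridisation on labelled control cells to see whether they contain Brn3b mRNA.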